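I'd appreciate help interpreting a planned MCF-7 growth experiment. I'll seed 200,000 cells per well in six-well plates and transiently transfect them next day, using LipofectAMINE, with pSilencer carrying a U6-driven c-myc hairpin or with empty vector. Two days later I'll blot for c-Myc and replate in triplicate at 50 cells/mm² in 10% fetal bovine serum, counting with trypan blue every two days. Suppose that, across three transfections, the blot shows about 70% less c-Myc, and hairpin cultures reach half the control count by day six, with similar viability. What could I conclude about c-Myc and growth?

Your last count falls eight days after transfection, so plasmid dilution could let c-Myc recover while untransfected cells gain ground. That would shrink the difference between cultures, however, and you still see a twofold gap. With MCF-7 doubling roughly every 30 to 40 hours, knockdown should persist through the first few divisions, and cells that fall behind early stay behind even after resuming normal growth. Recovery therefore affects the size of the effect without undermining its direction.

Empty vector matches the lipid and DNA exposure, but it does not control for off-target effects of the hairpin. Similar viability argues against gross toxicity, and a 70% loss of such a central driver of cell-cycle entry is ample to explain one lost doubling. An on-target effect is much the likeliest reading, although a second hairpin or a resistant c-myc rescue would be needed to establish specificity firmly.

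You could reasonably conclude that the result supports a requirement for normal c-Myc levels for full MCF-7 growth in serum. The halved count amounts to about one fewer population doubling over six days and probably understates what sustained knockdown would do. Similar viability favours slower proliferation, though trypan blue can miss dead cells that have detached or disintegrated.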